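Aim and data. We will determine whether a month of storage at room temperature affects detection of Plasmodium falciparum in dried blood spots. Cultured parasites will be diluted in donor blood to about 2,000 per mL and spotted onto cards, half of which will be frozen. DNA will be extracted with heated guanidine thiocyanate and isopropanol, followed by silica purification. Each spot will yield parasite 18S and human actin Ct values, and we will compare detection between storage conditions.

Extraction. All punches will be lysed for one hour at 65 °C in 3 M guanidine thiocyanate containing 16.7% isopropanol by volume, then purified at once. Punches that cannot be finished that day will stay dry. Both storage conditions will appear in every batch, alongside a freshly prepared low-density positive spot and a blank.

Rationale. Overnight lysis might seem a sensible way to recover DNA from aged cards. At this density, however, it makes parasite 18S undetectable while improving actin. Both groups could then appear parasite-free with excellent extraction controls, concealing any storage effect. The loss is documented for one cultured strain in laboratory-made spots. Its mechanism and time of onset are uncertain, but the one-hour incubation avoids it.

Acceptance rules. A negative will enter the analysis only if its actin amplifies, the batch positive is detected, and the blank is clean. Strong actin will never excuse a failed parasite control.

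Deviations. Any negative from a punch accidentally heated overnight will be excluded and replaced with a one-hour extraction of a spare spot.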